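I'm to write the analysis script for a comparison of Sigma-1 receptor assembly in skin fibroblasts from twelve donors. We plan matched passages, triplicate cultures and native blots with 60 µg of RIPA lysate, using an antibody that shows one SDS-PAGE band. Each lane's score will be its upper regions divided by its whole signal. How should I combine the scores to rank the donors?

Averaging is easy, but the score takes everything stained to be one protein, on evidence from a different kind of preparation. Tags often turn out to be shared once they travel, and the uninvited contribution needn't be constant. CD14 identifies monocytes well enough in blood, yet in liver it also marks some T cells, in proportions that differ between people.

My antibody is travelling from unfolded proteins to native complexes. Extra signal high in the lane would raise the scores, and if it varied by donor, I could be ranking background. Triplicates would faithfully reproduce it.

In one cell line, a strong top band on heavily loaded native blots survives knockout and weakens at lighter loads, despite a clean denaturing result. Its cause is unknown, and fibroblasts may differ, so I'll flag it as probably non-specific and request a check before the donor runs. We need knockout and parental fibroblasts at 25 and 60 µg, plus cells given the antagonist BD-1047 at 2 µM for three hours. The middle oligomers (O) and lower protomers (P) should vanish in the knockout, and the drug should shift P towards O. If so, the script will calculate O/(O+P) per lane and average that within each donor.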